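Dear student,

What we keep from a sample can misrepresent it whenever our experimental conditions steer the target into what we discard. Engineered bacteria fed fluoride make a charged sugar product that mostly turns up outside the cells, possibly through damaged membranes. Pour off the medium, analyse the cells, and you would judge a productive strain a failure.

With worms ground up without detergent, the loss is in the pellet. A clearing spin removes membrane-bound protein, sometimes more in one genotype, so a protein that has merely moved looks scarce. Either way, location gets mistaken for amount.

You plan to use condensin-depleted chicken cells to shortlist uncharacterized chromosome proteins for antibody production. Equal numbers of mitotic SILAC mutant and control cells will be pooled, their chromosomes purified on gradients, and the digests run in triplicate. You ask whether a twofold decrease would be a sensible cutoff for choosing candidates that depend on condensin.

Any cutoff assumes that your purification keeps both populations equally well. Your unused gradient fractions, like that medium and that pellet, can carry off the target selectively. Condensin-depleted chromosomes are recovered at about half the control level, probably because they break more readily. Unchanged chromosomal proteins would cluster right around your threshold, and you would order antibodies against bystanders. Histone normalization alone may still leave the list uninterpretable.

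Please change the preparation before choosing a threshold. Isolate mutant and control separately, pooling about three preparations each, and mix equal DNA masses measured by PicoGreen before SDS addition. Confirm that core histones are near one, then normalize to H4. Known condensin partners should fall selectively, and if they do, apply your twofold cutoff to those normalized ratios.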